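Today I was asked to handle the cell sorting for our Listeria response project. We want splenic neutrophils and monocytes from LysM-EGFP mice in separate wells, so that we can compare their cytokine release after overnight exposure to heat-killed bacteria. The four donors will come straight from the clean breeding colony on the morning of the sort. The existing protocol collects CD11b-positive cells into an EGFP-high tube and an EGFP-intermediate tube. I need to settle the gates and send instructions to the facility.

The protocol relies on brightness to name the cells, so what matters is their condition when they pass the laser. In a spleen with established Listeria infection, neutrophils and inflammatory monocytes become similarly green, and these gates would give me two mixtures. My donors are uninfected, and the cells meet bacterial material only after they have been separated. The resting difference applies, so I will use the protocol as written.

1. I will prepare a cold, filtered suspension from each spleen, keeping the donors separate and handling the cells gently so that the neutrophils stay in good condition.

2. I will stain for CD11b, add a viability dye, and bring the usual compensation controls and some reporter-negative cells.

3. At the sorter, I will exclude debris, doublets and dead cells, then display the CD11b-positive events as EGFP against side scatter, with the brightest cells on scale.

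4. I will collect the EGFP-high cluster as neutrophils and the EGFP-intermediate cluster, which has lower side scatter, as monocytes. A small gap between the gates will cost a few cells but improve purity.

5. I will rerun a little of each fraction as the routine check on the sort, then count the viable cells.

6. I will plate equal numbers from each tube, with and without heat-killed bacteria, and label every well by donor and sorted fraction.

7. The next morning, I will collect the supernatants, record viability, and compare each stimulated well with its unstimulated partner, treating the donor as the replicate.

Any change in green fluorescence overnight will leave the labels intact, because each well's identity was fixed at sorting. I can send the facility the existing gates and book the session.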